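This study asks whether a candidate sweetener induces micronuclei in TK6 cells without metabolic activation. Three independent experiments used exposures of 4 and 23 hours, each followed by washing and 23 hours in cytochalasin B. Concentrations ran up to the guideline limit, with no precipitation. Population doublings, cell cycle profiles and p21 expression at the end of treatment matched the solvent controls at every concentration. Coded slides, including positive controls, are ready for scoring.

The analysis will use the two existing schedules. A further exposure of 48 hours, followed by 23 hours in cytochalasin B, is warranted for suspected weak genotoxicants that slow the cell cycle, such as oestradiol, because a single day of treatment can miss them. Cells given this sweetener divided normally and showed no arrest up to the limit concentration, so that concern does not apply.

Micronucleated cells will be counted among at least 2,000 binucleated cells per concentration in each experiment. A schedule will be accepted if its solvent controls fall within historical limits and its positive controls show the expected significant increase. Each concentration will be compared with its time-matched solvent control, and a trend test will be applied separately to each schedule.

A significant, concentration-related increase beyond historical control limits will be reported as positive. If both schedules are valid and meet none of those criteria, the sweetener will be reported as negative without metabolic activation. Results meeting only some criteria will prompt further scoring or a repeat.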